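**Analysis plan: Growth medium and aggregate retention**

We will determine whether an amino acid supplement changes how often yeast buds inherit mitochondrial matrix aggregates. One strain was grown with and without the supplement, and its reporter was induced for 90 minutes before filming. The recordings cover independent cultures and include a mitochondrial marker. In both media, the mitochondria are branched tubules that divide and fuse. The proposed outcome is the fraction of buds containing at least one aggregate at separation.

We will compare the two conditions directly. Such comparisons become misleading when a perturbation, notably DNM1 deletion, produces nets that collect aggregates and inflate retention. Here both groups have dynamic tubules, so no additional mutants are needed to control shape. We will score roughly 150–300 cells per condition, calculate the positive fraction for each culture, and report the difference with a confidence interval, treating cultures as replicates. We will also compare mothers that begin with equal numbers of aggregates, in case the supplement alters how many form.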